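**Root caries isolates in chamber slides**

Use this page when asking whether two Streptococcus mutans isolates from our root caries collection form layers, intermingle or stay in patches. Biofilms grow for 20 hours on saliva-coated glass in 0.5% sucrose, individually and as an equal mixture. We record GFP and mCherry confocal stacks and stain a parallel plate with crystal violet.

1. Give each isolate each reporter, making four strains. Construct-driven aggregation can affect one isolate alone and masquerade as natural patchiness.
2. Image counterstained monocultures, including unlabeled parents, on three independent days. Matching crystal violet values do not demonstrate matching architecture.
3. Set aside strains that consistently differ structurally from their parent beyond day-to-day scatter. Judge both colors equally, as the evidence implicating mCherry constructs is sparse.
4. Combine only passing strains of opposite colors, so that the pattern reflects the isolates. If none can be paired, switch reporter or vector.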